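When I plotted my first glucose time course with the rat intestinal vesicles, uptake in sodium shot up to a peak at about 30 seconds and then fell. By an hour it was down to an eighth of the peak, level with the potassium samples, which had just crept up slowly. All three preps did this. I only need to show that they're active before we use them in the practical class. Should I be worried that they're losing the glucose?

No, that's the classic overshoot, and it's just the evidence you need that your vesicles are active.

At the start, sodium is high outside and low inside, so SGLT1 uses the gradient to concentrate glucose in the vesicles. With no working pump to maintain it, the gradient runs down and the extra glucose flows back out until inside and outside match. The potassium samples creep up to that same equilibrium without any driving force. Their meeting at an hour shows that both sets enclose a similar volume, and an eightfold overshoot in three preps indicates well-sealed vesicles with good transport activity.

For the class, I'd do the following:

1. Snap-freeze single-use aliquots and keep them in liquid nitrogen or at minus 80 °C, since repeated thawing costs activity.
2. Thaw one a few days beforehand and compare sodium with potassium at 30 seconds and 60 minutes. A somewhat smaller peak after freezing is fine.
3. Keep the vesicles on ice in sodium-free buffer until uptake starts, so the gradient is there when students need it.
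4. Have students rehearse the ice-cold stop and filtration, because slow washing lets glucose escape.

Save your current plot as the reference curve for any group that misses the peak.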